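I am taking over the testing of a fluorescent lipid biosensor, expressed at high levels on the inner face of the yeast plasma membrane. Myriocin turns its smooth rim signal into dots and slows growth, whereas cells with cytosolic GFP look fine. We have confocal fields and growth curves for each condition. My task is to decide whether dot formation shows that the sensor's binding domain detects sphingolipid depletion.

Dots like these can arise because cells short of sphingolipids mishandle abundant membrane-targeted proteins generally. Even harmless GFP becomes punctate, and sometimes toxic, when anchored to the plasma membrane. Cytosolic GFP escapes this, so it cannot validate our sensor. I will express GFP ending in Ste18's last nine residues at the sensor's level, confirm a smooth rim and normal growth without drug, and repeat the treatment. I will compare dots and treated-to-untreated growth ratios separately. Only a response beyond that inert control's could support specific sensing.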